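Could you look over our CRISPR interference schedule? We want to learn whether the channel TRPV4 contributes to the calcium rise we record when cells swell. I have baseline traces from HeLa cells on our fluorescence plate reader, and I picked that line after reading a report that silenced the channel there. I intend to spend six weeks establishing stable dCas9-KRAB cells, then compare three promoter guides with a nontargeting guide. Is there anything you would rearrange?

Make those six weeks conditional on TRPV4 being transcribed. Repressing an idle promoter tells you little, and one report cannot establish abundance.

Gather untreated HeLa controls from several unrelated RNA-seq experiments. Express TRPV4 as parts per million by dividing its value by the protein-coding sum and multiplying by 1,000,000. Make sure a modest reference such as TBP shows up clearly. If TRPV4 repeatedly falls under the rough guideline of one, screen other lines the same way. Then test your shortlisted stocks by qPCR, reading raw Ct values, and install dCas9-KRAB only where expression is convincing.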